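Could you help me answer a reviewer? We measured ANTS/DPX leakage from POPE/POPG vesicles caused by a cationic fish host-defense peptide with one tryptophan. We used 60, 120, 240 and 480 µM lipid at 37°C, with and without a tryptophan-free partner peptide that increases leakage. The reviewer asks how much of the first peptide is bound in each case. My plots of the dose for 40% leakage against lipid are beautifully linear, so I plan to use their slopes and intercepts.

Measure free peptide by decomposing tryptophan spectra, and get the bound amount by subtraction. Your slopes and intercepts would give apparent values, despite the linearity. A partition coefficient from leakage can come out several times above the fluorescence value, perhaps because efflux depends on insertion, translocation and defect formation, while fluorescence reports each peptide's surroundings. That expectation rests on little evidence, so test it rather than rescaling your numbers.

First, make dye-free samples at all four lipid concentrations, spanning your peptide doses as they were before any dilution. Reproduce your buffer, temperature and incubation time. Prepare the set with and without the partner, since a synergistic peptide can itself shift partitioning a few times over.

Next, excite the stirred samples at 280 nm and scan the entire emission band. They may need an hour to equilibrate. Subtract corresponding vesicle blanks, including the partner where it is present.

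Fit a known concentration of the first peptide in buffer to a log-normal band, which should peak at roughly 355 nm. Then describe each sample as two such bands. The free one keeps the reference position and width, so only its height changes. The bound one can change in height, position and width. You do not need a saturated sample.

Calculate free peptide as F = reference concentration × (sample free height/reference height). With total peptide P and lipid L, report x = (P − F)/L bound peptides per lipid and the coefficient K = x(55.3 M)/F. Give these for each condition and interpolate between them, because K can go up and then down as either concentration increases.

Before replying, verify that the bound band moves to shorter wavelengths, about 330–335 nm for a buried residue, since the analysis depends on a shift. Make sure that x falls between zero and P/L, and look for aggregation by dynamic light scattering, especially in the mixtures. Keep your lines for predicting equal-leakage doses.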